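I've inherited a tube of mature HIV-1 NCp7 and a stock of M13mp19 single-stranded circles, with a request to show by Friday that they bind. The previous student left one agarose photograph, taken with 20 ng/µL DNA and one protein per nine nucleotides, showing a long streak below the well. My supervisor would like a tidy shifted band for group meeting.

A long single-stranded circle is a loose coil, and NCp7 can tighten it enough to overtake free DNA. My tidy band should therefore lie ahead of the control. The old streak probably came from compact particles fusing at high concentration. I'll keep the ratio and dilute both partners twentyfold, to 1 ng/µL DNA and about 0.33 µM protein, with lanes bracketing that dose. I'll include 100 mM NaCl and 1 mM magnesium, since leaving them out encourages aggregation, as would piling on more protein.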